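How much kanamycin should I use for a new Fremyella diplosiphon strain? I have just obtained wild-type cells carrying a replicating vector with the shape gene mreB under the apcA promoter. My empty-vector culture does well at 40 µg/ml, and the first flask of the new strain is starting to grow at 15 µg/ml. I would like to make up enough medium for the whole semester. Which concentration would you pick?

What stands out is a strongly expressed shape protein on a replicating plasmid. Heavier selection probably raises copy number until the protein kills, so your ceiling could be around 4 µg/ml, a tenth of the control's dose. That first flask proves little, as early growth can overstate the limit about fourfold.

Move some cells to 2.5 µg/ml now, and test twofold steps from 40 to 1.25. Subculture several times, pelleting a sample each time. Blue or pink supernatant means lysis. Thresholds are poorly established, so pick whichever dose keeps your cells growing, intact and carrying the plasmid.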